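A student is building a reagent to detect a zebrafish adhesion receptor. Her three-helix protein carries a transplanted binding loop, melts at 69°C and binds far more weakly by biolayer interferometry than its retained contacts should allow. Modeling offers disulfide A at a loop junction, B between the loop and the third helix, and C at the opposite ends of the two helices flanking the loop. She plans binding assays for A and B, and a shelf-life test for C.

Naming A or B the winner would overlook C, which could bind best and exceed the parent's affinity more than tenfold.

Question 1. How could C help a protein that is already folded?

In a simple model, apparent KD equals intrinsic KD divided by f, the fraction shaped correctly for binding. A melting curve does not measure f. Helices are stiff, so fastening their far ends could move the loop into position. Raising f tenfold would lower apparent KD tenfold with little change in helicity.

Question 2. What should she measure?

She should assay A, B, C and the parent together, after excluding covalent dimers. A broad scan from 5 nM to 50 µM locates each KD, and a separate twofold series around each estimate refines it. She should allow for slow dissociation and choose by affinity and off-rate.

Question 3. Could she save time by making only C?

No. The supporting evidence is sparse and the mechanism is inferred. Only comparing the locations will show which works best in her bundle.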